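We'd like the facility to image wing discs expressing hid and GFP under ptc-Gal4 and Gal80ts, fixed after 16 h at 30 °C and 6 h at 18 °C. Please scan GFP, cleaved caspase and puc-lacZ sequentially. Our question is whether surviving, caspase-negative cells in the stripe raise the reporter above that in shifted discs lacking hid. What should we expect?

Bleed-through is the common concern with three colours, but sequential scanning should take care of it.

Reading an expressed label in troubled tissue can mislead if the cells of interest lose it. Dormant fly neural stem cell clones, for example, lose fluorescence, possibly through reduced transcription, and seem to regress while still present. Your long pulse will likewise leave dying cells with little puc-lacZ, probably because of apoptosis. A question about their JNK activity would call for about 6 h of hid and 6 h of recovery.

You are asking only about survivors, however, and dimming in their dying neighbours can't change that comparison. Expect raised puc-lacZ in surviving cells within the GFP stripe, and send the discs on your planned schedule.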